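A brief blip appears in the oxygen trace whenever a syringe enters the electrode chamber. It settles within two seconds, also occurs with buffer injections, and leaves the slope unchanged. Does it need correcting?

It needs no correction. Inserting a syringe briefly disturbs the pressure and stirring at the membrane, and your buffer injections show that the blip is independent of the reaction.

Just leave those points out of the fit. Start the fitting window at a fixed time after each injection, say five seconds, and use the same rule for samples and blanks. Avoid smoothing across the blip, since that spreads it into good data.

It would only matter if you later needed rates from the first few seconds. In that case, use less enzyme to lengthen the linear phase, and insert the needle gently, keeping its tip clear of the membrane and stir bar.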